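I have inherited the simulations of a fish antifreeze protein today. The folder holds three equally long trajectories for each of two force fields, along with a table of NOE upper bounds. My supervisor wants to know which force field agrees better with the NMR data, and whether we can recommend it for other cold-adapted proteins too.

NOEs reflect an ensemble, so scoring trajectories individually could exaggerate violations. I will first combine them as R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged likewise, with p = 3, or 6 for windows far beyond the tumbling time. Then I will average max(0, R − bound) over all restraints. If the worst offenders share a residue, I must check its assignment, since it could decide the outcome. That answers only for this protein. Proteins vary and metrics trade off, so a recommendation needs dozens of proteins, several metrics and a mixed-effects model with protein random.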